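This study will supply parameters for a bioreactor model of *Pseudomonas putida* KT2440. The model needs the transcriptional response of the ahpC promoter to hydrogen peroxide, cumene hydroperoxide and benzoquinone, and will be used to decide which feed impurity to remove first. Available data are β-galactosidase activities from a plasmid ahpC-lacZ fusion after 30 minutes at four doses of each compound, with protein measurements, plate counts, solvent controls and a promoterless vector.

The usual first move would be to fit the model to treated-over-control activity ratios. We will not do so, because oxidants can inactivate LacZ and may impair translation. Each curve could be lowered by a different amount, giving a potent impurity low priority. None of the existing controls detects this. Parameters will instead come from mRNA, as follows.

1. We will repeat all exposures in at least three independent cultures, taking RNA and extract from each flask.

2. We will measure ahpC, lacZ and 16S rRNA by quantitative RT-PCR, verifying reference stability and amplification efficiency. Reactions without reverse transcriptase will reveal contaminating DNA.

3. We will define ΔCt as Ct(target) − Ct(16S). With efficiency near 100%, transcript fold equals 2^(ΔCt control − ΔCt exposed). Native ahpC folds will be the model inputs for all three compounds.

4. To assess direct damage, we will incubate extract from unexposed LacZ-producing cells with each dose or its solvent for 30 minutes, alongside oxidant-only blanks. Reducing agents will enter only at the assay, since they can quench oxidants. Retention equals exposed activity divided by solvent activity.

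5. To assess interference within cells, we will expose a constitutive fusion identically. Because its promoter might also respond, we will measure lacZ mRNA and look for activity falling relative to it.

6. Enzyme data will count as supporting evidence only where steps 4 and 5 both show no loss beyond replicate variation. Evidence on tolerated doses is slight, so none is presumed safe. Failing doses will be lowered and retested before any further reporter use.

7. We will report enzyme fold, calculated from background-subtracted specific activities, beside transcript fold. Where they disagree, transcripts will set the removal priority.

We will not divide enzyme fold by retention, because extracts and cells experience different exposures. Nor will the gap between readouts serve as a correction factor, since it can also reflect pre-existing LacZ and differences between plasmid and chromosomal promoters.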